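Dear colleague,

How much does a cleanup take besides the dirt? A fibrous cartridge meant to strain large plankton from seawater also catches bacteria far below its rated size, probably within its depth.

Likewise, hexane used to strip fat from a lipid extract removes some ceramides, especially when the methanol beneath it contains more water, while phospholipids stay. In each case, details of preparation determine what reaches the detector.

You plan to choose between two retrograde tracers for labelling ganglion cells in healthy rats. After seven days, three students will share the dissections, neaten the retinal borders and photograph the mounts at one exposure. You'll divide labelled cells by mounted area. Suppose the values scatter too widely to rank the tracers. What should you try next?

I would look first at the step where different hands throw material away. Removing varying amounts of an atypical fraction makes identical samples read differently. Neatening is your cartridge or hexane wash, although it selects by position. It takes the thinly populated periphery, so a heavy trimmer gets higher densities and lower totals. That could blur a difference or flatter the weaker tracer.

Before buying more rats, reanalyse your images over matching anatomy. Without orientation marks, centre each on the optic disc and use the largest radius preserved in all, leaving relief cuts out of the area. Calculate one density per animal. If coverage caused the scatter, it should narrow. Next time, mark superior so that you can align the outlines and use their full overlap.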